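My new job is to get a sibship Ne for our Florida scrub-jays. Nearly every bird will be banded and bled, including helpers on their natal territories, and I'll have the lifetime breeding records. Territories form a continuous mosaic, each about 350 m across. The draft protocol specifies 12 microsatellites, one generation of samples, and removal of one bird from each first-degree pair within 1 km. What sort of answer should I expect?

The removal is there to stop me overcounting households, but its reach is about three households long. Past the boundary of a cluster, deduplication turns into selective sampling of the wider population. It also eats into the data, so reasoning from a single term in the estimator may mislead me.

The helpers are what I want to thin. A brother breeding two territories away is a real part of the reproductive picture, and he could go too. My instinct says that fewer siblings means a larger Ne. Against that, almost fully genotyped wolves can show a fall of 35-45% when the distance grows from territory scale, 10 km, to 25 km. That has no tested explanation and may not carry over to birds, but I should suspect a low answer, one that could be mistaken for very unequal breeding success.

I'll start at 350 m, then try 200 m, 700 m and 1 km, logging sample sizes and running random subsamples of matching size. The wolf rule that Ne roughly equals pack number isn't calibrated for jays, so I'll calculate Ne = (kN − 1)/(k − 1 + V/k). N is the number of territorial adults, and k and V are the mean and variance of offspring gaining territories, from completed lives only. I'll favour the distance that tracks this value.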